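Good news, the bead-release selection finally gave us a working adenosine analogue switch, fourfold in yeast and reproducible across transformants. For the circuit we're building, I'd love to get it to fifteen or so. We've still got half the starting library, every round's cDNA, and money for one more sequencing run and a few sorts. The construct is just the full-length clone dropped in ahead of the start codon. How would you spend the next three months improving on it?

I would spend it trimming this clone, sorting a doped version in yeast, and then combining the best variants in tandem. Fifteenfold is plausible, though it may cost you some maximum expression. I would not put the starting library through more bead rounds, since they reward release rather than regulation.

Use the first three weeks for about twenty constructs, assuming this is an off switch that blocks scanning. Remove the primer regions separately and together, guided by predicted folds, but keep the docking segment initially because it may be part of the structure. Try a few closing-stem lengths and strengths, and distances from the cap and start codon. Remove any upstream AUGs that binding can spare, and keep an A-rich context just before the real start. Test a tandem now too, as two copies can approach the product of their individual effects.

In weeks four to eight, dope the best short version at about 3 to 5% per position and clone it by gap repair, aiming for 100,000 or more transformants. Include a second fluorescent protein for normalisation. Sort for bright cells without ligand, then dim cells with it, which removes permanently on and off variants. Finish by sorting the survivors into four bins under each condition, and spend your sequencing run on those barcoded bins and the input library. Add the later selection rounds' cDNA to that run to find relatives and backup families.

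In the last month, retest about twenty hits in fresh transformants, combine helpful mutations, and build two- and three-copy versions with short unstructured spacers. Vary the stem sequences between copies to limit misfolding and recombination. If the clone stalls, screen the middle and late rounds in yeast for another scaffold. Those pools will be depleted of aptamers that fold the docking segment away, which can be strong regulators. To look for them, run about ten column rounds on the spare library, provided the analogue can be coupled without masking its binding groups, and screen several hundred late-round clones even if most are inactive. That may not yield anything better and would probably overrun your three months, so keep it in reserve.

Before any of this, run a ligand titration and subtract autofluorescence. If the response has not plateaued, uptake or metabolism of the analogue may be limiting, and a higher tolerated dose could give you an easy gain.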